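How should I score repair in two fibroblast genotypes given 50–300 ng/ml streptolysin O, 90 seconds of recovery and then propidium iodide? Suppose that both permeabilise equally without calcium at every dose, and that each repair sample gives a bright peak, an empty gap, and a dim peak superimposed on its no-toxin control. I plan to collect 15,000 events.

Unequal wounding would be most people's concern, but your calcium-free condition covers it. Any two-way split risks filing weak positives with the negatives. In this assay, incompletely resealed cells can admit a little dye yet remain below the valley, hiding a partial defect. Labs differ in whether they find this, so it should be checked by overlaying the no-toxin control.

The overlay you describe answers that question. Slightly leaky cells would move the dim peak or populate the gap, and you have neither, even with brief recovery across several doses. Repair is behaving as all-or-none. Put an ordinary gate in the valley, keep it fixed, and report each genotype's background-corrected percentage of bright cells at every dose.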